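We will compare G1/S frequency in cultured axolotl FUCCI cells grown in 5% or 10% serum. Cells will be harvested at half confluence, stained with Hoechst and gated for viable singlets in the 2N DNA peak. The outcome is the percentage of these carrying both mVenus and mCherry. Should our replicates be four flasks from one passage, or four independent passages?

Replication cannot rescue a miscount, so I first considered your use of one signal to stand for one stage. That overcounts whenever a second population shares the signal and gets into the sample. With axolotl FUCCI, cells in G2/M can show both colours and be taken for G1/S. Labs disagree about this, so it needs checking wherever such cells are counted.

Here they aren't counted. A cell in G2 or mitosis has 4N DNA and falls outside your gate, so the double positives can be read as G1/S in the ordinary way.

Use four independent passages, since sister flasks would miss the variation between cultures. Split each passage between the two serum levels, run each pair on the same day, and analyse the paired differences in the percentage of 2N cells at G1/S.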